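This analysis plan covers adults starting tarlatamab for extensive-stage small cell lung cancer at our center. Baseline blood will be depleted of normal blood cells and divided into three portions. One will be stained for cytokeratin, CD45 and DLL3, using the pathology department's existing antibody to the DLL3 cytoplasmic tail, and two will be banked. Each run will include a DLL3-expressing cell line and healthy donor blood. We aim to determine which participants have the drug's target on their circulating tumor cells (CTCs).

The score will be DLL3-positive CTCs divided by all CTCs, including CD45-negative cells that stain only for DLL3. Donor blood will define background. The provisional 25% cutoff will require revalidation for our antibody.

Samples with plentiful negative CTCs will be coded "cytoplasmic epitope not detected," and this will not bar treatment. Tail splicing may abolish staining while preserving tarlatamab's extracellular site, and the control line cannot detect this in a participant. These samples will undergo three further steps.

1. We will stain one banked portion, unpermeabilized, with a validated extracellular antibody, preferably matching the drug's epitope.
2. We will amplify and sequence the tail-encoding region from the other portion's RNA beside the positive line, because total counts conceal isoforms.
3. We will classify extracellular staining with altered tail splicing as a probable false negative, and two negative stains with little transcript as low expression in sampled cells. Other combinations will remain unresolved.

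This classification is exploratory, because the mechanism is unproven, its frequency is unknown, and the scheme lacks clinical validation.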